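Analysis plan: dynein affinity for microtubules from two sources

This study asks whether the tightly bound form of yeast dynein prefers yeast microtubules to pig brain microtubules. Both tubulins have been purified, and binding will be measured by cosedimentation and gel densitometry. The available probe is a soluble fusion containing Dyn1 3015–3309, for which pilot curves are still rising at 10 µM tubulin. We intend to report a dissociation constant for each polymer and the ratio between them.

We will replace the probe before collecting further data. Its boundaries give the behavior of the weak 89:82 stalk register, so extending the titration would only describe the wrong state more precisely.

The primary probe will be Dyn1 3097–3220, joined without flexible linkers to the coiled coil of seryl-tRNA synthetase. Because its conformation is inferred from affinity, we will also test a native-stalk 3019–3309 fusion (85:82 register), disulfide-linked through K3077C/A3250C and handled without reductant. We will sequence all junctions, since four residues can switch the register.

For each probe and polymer, we will keep polymerized tubulin T in excess and fit fraction bound = Bmax × T/(Kd + T). We expect the graft's Kd to be around 1 µM, although tubulin source may shift it. The original probe will remain as a reference and should bind roughly ninefold more weakly, an uncertain figure that we will check.

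Ratios between polymers will be calculated within each probe and reported with confidence intervals. We will rank the two strong-binding probes only from matched assays.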